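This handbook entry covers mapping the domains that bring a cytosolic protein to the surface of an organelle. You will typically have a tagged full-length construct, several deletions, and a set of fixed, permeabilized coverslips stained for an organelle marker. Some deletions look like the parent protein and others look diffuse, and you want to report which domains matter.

1. Image each construct live, at near-endogenous levels, before judging any domain. Processing can remove soluble protein, making poor targeting look normal even beside diffuse mutants. It can also erase real targeting.
2. Mask the organelle using an independent marker, so the construct cannot define its own target.
3. Subtract background from unsaturated images and calculate 100 × summed organelle fluorescence / summed whole-cell fluorescence. This counts the unbound pool too.
4. Compare with wild type, because its share may itself be small.
5. Check each construct live against processed, because labs report mixed effects.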